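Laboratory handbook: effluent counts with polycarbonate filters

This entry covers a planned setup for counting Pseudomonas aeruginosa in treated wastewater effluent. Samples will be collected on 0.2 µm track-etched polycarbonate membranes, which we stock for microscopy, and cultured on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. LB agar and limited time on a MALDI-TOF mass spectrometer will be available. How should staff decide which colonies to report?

On 0.45 µm membranes under these conditions, roughly a quarter of blue, green or brown effluent colonies fail when restreaked on the same agar, and almost all the failures are other organisms. Whether that carries over to our filters needs checking. If it does, direct counts will include false positives that restreaking could remove.

1. Pick 30–40 blue, green, brown or brown-tinged colonies. Include brown because most true effluent colonies have that tinge on 0.45 µm membranes.
2. Streak each on RAPID'P. aeruginosa agar, at most eight per plate, and on non-selective LB. The LB copy keeps failures available for identification.
3. Incubate at 41.5 ± 1 °C for 21 ± 3 hours, to match the first culture, and score regrowth.
4. From LB, identify the failures and some survivors by MALDI-TOF. This shows what the screen would discard and keep.
5. If the failures are other organisms and most survivors are P. aeruginosa, restreak routinely and report only colonies that regrow. Otherwise, or if almost nothing fails, omit the screen and identify colonies from LB.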